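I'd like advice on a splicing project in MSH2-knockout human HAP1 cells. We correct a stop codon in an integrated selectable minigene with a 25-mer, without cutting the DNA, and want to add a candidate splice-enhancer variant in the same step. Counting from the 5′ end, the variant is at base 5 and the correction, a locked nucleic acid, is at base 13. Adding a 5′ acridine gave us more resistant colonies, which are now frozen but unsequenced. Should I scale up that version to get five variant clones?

Not on colony counts alone. Acridine raises yield while barely changing the share of colonies that keep an outer substitution. The 5′ arm seems to be cleaved internally once annealed, which separates your variant from the correction whatever sits on the end. Perhaps only a tenth of your frozen clones have it.

Redesign with phosphorothioate at exactly three linkages, 5–6, 6–7 and 7–8, keeping base 5 as normal DNA and the locked base at 13. The block must start at the variant. Placed a few bases nearer the centre, it leaves a gap for cleavage and may give only half the benefit.

Transfect the new and unprotected designs in parallel, with plenty of cells. Sequence colonies from each, and choose by resistant colonies per cell multiplied by the fraction with both edits. That check matters because the rule comes from a single mouse reporter. If retention is at least 70%, ten colonies give you a 95% chance of five clones. At around one in ten, you would need eighty or more.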